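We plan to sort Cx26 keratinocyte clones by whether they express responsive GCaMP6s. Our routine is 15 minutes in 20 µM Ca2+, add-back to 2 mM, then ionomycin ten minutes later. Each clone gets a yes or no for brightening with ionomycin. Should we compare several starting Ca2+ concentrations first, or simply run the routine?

This looks like the situation in which a pretreatment weakens the cellular response being measured. Starting at 20 µM can abolish the delayed wave after add-back, possibly by disabling intracellular amplification. That badly reduces sensitivity when hemichannel activity is judged from the integrated trace.

Your clones may well lose the wave too, but it never enters your score. Ionomycin carries Ca2+ across membranes itself, and with 2 mM outside it will light up a working indicator whether or not a wave came earlier. Comparing starting concentrations would give you the same list of clones. Run the routine and keep those that brighten.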